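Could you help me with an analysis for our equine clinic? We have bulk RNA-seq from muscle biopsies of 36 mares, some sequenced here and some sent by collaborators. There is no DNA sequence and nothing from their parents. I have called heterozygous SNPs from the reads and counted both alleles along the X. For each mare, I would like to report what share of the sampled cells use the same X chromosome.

Plan on fitting three chromosomes per mare: the X and the two autosomes nearest to it in length. Some RNA-seq samples are imbalanced on autosomes too, even after reference-bias filtering, so a precise ratio that holds along the entire X may not reflect X-inactivation.

Call and filter variants identically on all three. Correct mapping bias, require ten reads per allele, retain each gene's deepest SNP, and discard sites whose reference fraction averages outside 0.40–0.60 across mares. Remove pseudoautosomal and escape regions from the X.

Convert each reference fraction r to x = max(r, 1 − r). For each chromosome with at least ten SNPs, fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, with μ between 0.5 and 1.

Check that most autosomal estimates lie at 0.50–0.60, then reject any biopsy in which either reaches 0.60. For the rest, the X estimate approximates the share you want, without identifying the parent. Values below 0.60 are hard to tell from balance, and near-complete skew will be missed without DNA genotypes.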